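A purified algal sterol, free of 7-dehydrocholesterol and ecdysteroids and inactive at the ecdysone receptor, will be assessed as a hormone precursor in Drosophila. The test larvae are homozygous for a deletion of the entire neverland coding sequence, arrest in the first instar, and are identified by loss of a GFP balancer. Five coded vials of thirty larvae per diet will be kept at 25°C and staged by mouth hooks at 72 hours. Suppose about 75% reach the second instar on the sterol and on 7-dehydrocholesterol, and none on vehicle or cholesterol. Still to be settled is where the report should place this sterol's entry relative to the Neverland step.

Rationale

The placement depends on whether larvae could reach the second instar without using the sterol as a precursor independently of Neverland. Residual enzyme would be the most damaging explanation, because a good substrate can push flux through a weak step and appear to enter after it. Deletion of the whole coding sequence leaves no zygotic enzyme, however, and any maternal supply is too small to support a molt on cholesterol, the normal substrate. Persistence sufficient to match rescue by 7-dehydrocholesterol is therefore implausible.

Misidentified heterozygotes would also molt, as might occasional escapers. Either would appear across all the coded diets, whereas none of the 300 larvae on vehicle or cholesterol advances. Mouth hooks distinguish a true molt from growth within the first instar, and 72 hours at 25°C allows ample time for it. Scoring error cannot reasonably account for 75% rescue.

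The preparation could instead supply the hormonal signal directly. Its freedom from 7-dehydrocholesterol and ecdysteroids excludes the relevant contaminants, and its inactivity at the receptor means that it must be converted before acting as a hormone. A purely nutritional benefit would not replace the missing ecdysteroid pulse, and cholesterol already controls for general sterol supply.

What remains open is the route of conversion. The sterol might join the usual pathway at or beyond 7-dehydrocholesterol, or pass through the later enzymes as an analogue and yield an ecdysteroid with a different side chain. Microbes in the food or gut could contribute to either route. These possibilities limit any claim about particular intermediates, but none restores a requirement for Neverland, so resolving them is unnecessary for the present question.

The report should place the sterol's entry downstream of the Neverland step in the functional sense, stating that it bypasses the requirement for that enzyme in the first larval molt, without naming the joining intermediate. Confidence in this reading is high, and no additional experiment is needed to support it.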